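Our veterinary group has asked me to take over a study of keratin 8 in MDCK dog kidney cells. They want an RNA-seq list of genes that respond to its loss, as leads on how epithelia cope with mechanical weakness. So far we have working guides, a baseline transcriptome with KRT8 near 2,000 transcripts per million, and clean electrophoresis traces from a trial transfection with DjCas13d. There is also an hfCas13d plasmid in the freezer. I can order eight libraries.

A gene list like this comes from comparing cells in which Cas13d has found its target with cells in which it sits idle. The difference includes both the response to losing keratin and anything else the activated enzyme cuts. The more target there is, the more enzyme switches on. With abundant transcripts, DjCas13d can move hundreds of genes in both directions while sparing the rRNA, so our clean traces settle nothing. Neither an idle control nor more replication would separate those changes from the biology.

My plan is therefore as follows.

1. I start with abundance. No threshold is known to be safe, but the top 5% of transcripts count as risky, and KRT8 is comfortably among them.

2. I switch to hfCas13d, which should deplete KRT8 about as well and disturb much less. A slight loss of knockdown is a fair price. If it falls well short, I screen more guides. I will not simply dilute DjCas13d, since it can distort expression even at low activity.

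3. I run a pilot, because experience elsewhere is mixed and the preference comes from transfected human and mouse lines. Each enzyme gets an untargeted fluorescent reporter plus either the KRT8 guide or a non-targeting guide. After one to two days, I divide the KRT8-guide fluorescence by that enzyme's control fluorescence. A reproducible value under one points to collateral cleavage, though a value of one does not clear the enzyme. I also look for new bands beneath the 28S peak.

4. I sequence only hfCas13d samples, four with each guide.

5. I inspect the reporter and Cas13d counts for a fall in the knockdown group. If we later sequence DjCas13d at similar depletion, I will distrust changes unique to it.

6. I retest the best leads with siRNA before passing them on, as hfCas13d is not entirely free of bystander activity.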